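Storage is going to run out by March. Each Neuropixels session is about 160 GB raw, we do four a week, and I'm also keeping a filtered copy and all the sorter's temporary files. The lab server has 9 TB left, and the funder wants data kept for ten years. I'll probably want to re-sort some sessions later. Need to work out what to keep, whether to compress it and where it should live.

I'll keep losslessly compressed raw data, metadata, sync and behaviour files, final sorting output, and the code and settings. Filtered copies and temporary files can go, since I can regenerate them, once I've checked that Phy no longer needs them.

Raw data alone comes to 640 GB a week, filling 9 TB in 14 weeks. Using mtscomp, or WavPack through SpikeInterface, should shrink it two- to threefold, leaving 11 to 17 TB a year. I'll verify that each file decompresses identically before deleting its original.

That only buys months, so the server should hold just active sessions and sorted results. I'll ask IT now for a ten-year archive quote with two separate copies and checksums. Failing that, cold cloud storage works, though retrieval fees mean keeping likely re-sorts local.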